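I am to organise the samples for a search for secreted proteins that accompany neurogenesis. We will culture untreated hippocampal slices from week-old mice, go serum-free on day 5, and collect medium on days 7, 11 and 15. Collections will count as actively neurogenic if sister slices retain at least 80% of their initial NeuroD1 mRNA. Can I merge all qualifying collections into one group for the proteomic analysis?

Merging assumes that the entry test sorts samples correctly. This one borrows its authority from the intact animal, and applies it to a tissue average after days in an incubator. When a marker moves that far from where it was validated, it can remain abundant after the activity has faded, and the test then admits everything.

For me, that would mean all three collections passing on NeuroD1, and proteins from largely inactive slices being listed as companions of neurogenesis. This is a real risk in our preparation: bulk NeuroD1 can hold its starting value for two weeks, whereas granule cell production is down about 90% within one. The reason isn't established.

So I won't merge on that criterion. I'll run DCX and Hes5 against freshly cut slices, pooling four to six, on days 1, 3, 7 and 15. The limited evidence has them roughly halved at day 3 and eventually at 20–30%, which understates the neuronal loss. Our planned collections probably all come too late. I'll propose collecting within the first three days too, with matched medium, and revalidating the markers if that changes the recipe. BrdU/Prox1 counts in sister slices, pulsed for 48 hours and chased for 14 days, will decide which windows count as active.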